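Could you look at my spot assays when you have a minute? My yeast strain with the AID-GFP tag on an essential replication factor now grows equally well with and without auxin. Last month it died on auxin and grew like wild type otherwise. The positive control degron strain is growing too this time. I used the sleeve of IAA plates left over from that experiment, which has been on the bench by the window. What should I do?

The IAA in your plates has almost certainly degraded. It is light sensitive, and your positive control failing too points to the plates.

Discard the sleeve and pour new ones at last month's concentration (typically 0.5 to 1 mM), adding freshly dissolved IAA once the agar has cooled to about 55 °C. Store them in foil at 4 °C, use them within a week or two, and incubate in the dark.

Repeat the spots with both degron strains and wild type, including a solvent-only plate. Start from freezer stocks, since cells from the old plates could include suppressors.

If both degron strains still grow, try new IAA powder or the more light-stable NAA, and check for galactose if your TIR1 needs it. If only yours grows, check its tag and TIR1.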